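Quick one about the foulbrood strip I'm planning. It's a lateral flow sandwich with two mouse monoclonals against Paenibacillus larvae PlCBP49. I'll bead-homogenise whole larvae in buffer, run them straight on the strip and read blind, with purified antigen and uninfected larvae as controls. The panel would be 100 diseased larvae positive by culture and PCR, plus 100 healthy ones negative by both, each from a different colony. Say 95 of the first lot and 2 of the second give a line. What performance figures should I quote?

A sandwich strip gives a line when both monoclonals bind the same antigen, so another bacterium would need to supply enough of a protein carrying both epitopes. That is a fairly demanding requirement, even for a related Paenibacillus. Your negatives also test it directly for everyday flora, because whole larvae from 100 colonies bring their gut bacteria and food residues with them. Even if both stray lines were cross-reactions, they are already counted in your specificity, so there is nothing further to correct.

Quote a sensitivity of 95% (95/100, with a 95% Wilson confidence interval of about 89–98%) and a specificity of 98% (98/100, about 93–99%), against culture and PCR. Using one larva per colony makes it reasonable to treat the samples as independent, so those intervals are appropriate.

Name the groups as you have here, with sensitivity measured in diseased larvae and specificity in healthy ones, since the figures don't extend to honey or larvae with other brood diseases. Include the two-by-two table and say that the strips were read blind.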